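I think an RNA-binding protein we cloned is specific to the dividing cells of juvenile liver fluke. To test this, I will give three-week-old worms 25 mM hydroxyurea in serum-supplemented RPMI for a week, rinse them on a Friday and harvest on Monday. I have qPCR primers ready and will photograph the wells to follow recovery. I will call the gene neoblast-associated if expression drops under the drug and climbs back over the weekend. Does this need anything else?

A week at 25 mM may leave proliferation suppressed well past Monday. Your photographs can show renewed growth while EdU-positive nuclei remain scarce, so a true neoblast transcript could fail your test by staying low.

Replace the drug daily, and collect treated and age-matched untreated worms on both Friday and Monday. Give separate worms from each group a final 24-hour EdU pulse. Run nanos and argonaute beside your gene, and divide every readout by its matching control.

Advance the gene if it falls with those markers and stays down while they and EdU stay down. A rebound on its own suggests general growth or easing drug stress. Cross-check with seven days of serum withdrawal, then confirm by in situ co-localisation.

Require a rebound only after piloting a milder exposure or longer washout in which labelling demonstrably returns. Evidence for the persistent suppression is limited, and the transcript response is a prediction. If your Monday worms do regain EdU labelling, expect the gene to return as well.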